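Two kinds of colony keep appearing on the plate, although you picked just one. With root-nodule bacteria, this can mean that two organisms founded that colony together, probably as a clump. The general difficulty is that something which looks single needn't tell you how much went into it.

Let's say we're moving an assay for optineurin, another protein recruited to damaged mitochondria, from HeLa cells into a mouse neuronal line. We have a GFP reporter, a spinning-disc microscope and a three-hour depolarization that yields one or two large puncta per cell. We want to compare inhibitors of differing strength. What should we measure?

The punctum is our colony, and the coated mitochondria are its founders. Put less protein on them, and you may well still see one punctum. With parkin, counts in such cells can distinguish stimulated from unstimulated wells and yet overlook partial inhibition. We should suspect that our weaker optineurin inhibitors would be overlooked too.

We can't vortex a punctum apart as we would bacteria, so we measure its size and brightness in place of any HeLa count. Add up punctum area in each cell. Divide mean punctum fluorescence by that of the rest of the cytoplasm, and report cells lacking puncta separately. Then test the choice with a submaximal stimulus, which should fall between your two controls.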